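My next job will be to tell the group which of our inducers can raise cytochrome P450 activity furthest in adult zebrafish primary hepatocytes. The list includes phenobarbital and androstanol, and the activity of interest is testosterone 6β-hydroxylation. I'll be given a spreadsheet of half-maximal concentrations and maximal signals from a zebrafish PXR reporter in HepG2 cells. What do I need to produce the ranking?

I need maxima from the hepatocytes themselves. Sorting the spreadsheet would place phenobarbital beneath androstanol, even though it yields about twice as much hydroxylation at its peak. For those two, the sheet is useful for locating the active concentrations.

I'll run 48-hour curves, including solvent controls and a viability readout. Androstanol should span 20 μM and stop near 200 μM. Phenobarbital has to reach about 3 mM, since a 100 μM ceiling would conceal most of its induction. Then I'll order the list by each compound's maximal hepatocyte activity.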